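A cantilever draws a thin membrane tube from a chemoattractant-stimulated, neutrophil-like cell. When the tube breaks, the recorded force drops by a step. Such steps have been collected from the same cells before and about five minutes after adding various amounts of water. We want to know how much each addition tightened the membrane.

A tube of radius r, bending rigidity B and apparent tension T requires force F = πB/r + 2πrT. Minimizing over r gives T = F²/(8π²B). With B constant, T(after)/T(before) = [F(after)/F(before)]².

Dilution cannot substitute for this ratio, because cells compensate. For stimulated HL-60 cells starting at 280 mOsm, expect a ratio near one with polarity retained at 140, and near two with polarity lost at 70. These expectations are tentative and findings differ across laboratories, so calculate your own ratios and select the smallest dilution that reproducibly gives more than one.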